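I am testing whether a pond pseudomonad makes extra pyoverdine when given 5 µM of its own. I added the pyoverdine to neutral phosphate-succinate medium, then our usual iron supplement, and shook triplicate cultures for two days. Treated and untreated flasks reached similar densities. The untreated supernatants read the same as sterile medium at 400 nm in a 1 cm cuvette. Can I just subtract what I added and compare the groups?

Yes, you can. This comparison misleads when untreated cells are already producing heavily, as happens with low ferric chloride in neutral phosphate. Added pyoverdine then delivers iron and seems inhibitory, and fresh ferrous sulfate is the remedy. Your untreated cultures grew without detectable pigment, so you already have a repressed baseline and can keep your iron supplement. Divide each blank-corrected absorbance by 0.019 to obtain µM, subtract 5 from the treated values, and compare the means with their uncertainty. A clear excess shows stimulated synthesis, although it does not identify the mechanism.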